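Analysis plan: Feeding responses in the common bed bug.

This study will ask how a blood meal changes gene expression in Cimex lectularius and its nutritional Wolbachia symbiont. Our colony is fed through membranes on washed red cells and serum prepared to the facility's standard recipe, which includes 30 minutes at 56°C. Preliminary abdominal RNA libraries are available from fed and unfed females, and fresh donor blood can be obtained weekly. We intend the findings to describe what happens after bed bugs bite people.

Meal preparation will be an experimental factor. Heat disables blood components that can otherwise act in an insect's gut for hours. In mosquitoes, this can alter hundreds of host genes and conceal a rise in Wolbachia transcripts. That evidence is narrow and does not cover bed bugs, so we will measure the effect directly. Our preliminary libraries will support statements about the heated diet only.

After confirming Wolbachia carriage, we will halve each donor's serum. One half will receive 56°C for 30 minutes, and the other will be used fresh or frozen promptly. Each will be mixed 1:1 with the same washed red cells. We will record any anticoagulant used in collection, as EDTA inhibits complement, and assess activity by hemolysis assay.

Heated, unheated and unfed groups will run concurrently, with unfed females replacing the sugar control used for mosquitoes. We will begin with four pools of five abdomens per group at both six and 24 hours, then set final replication from pilot variance.

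Libraries will undergo ribosomal RNA depletion, without poly(A) selection, and be sequenced deeply enough to capture scarce bacterial reads. Symbiont abundance will equal symbiont reads divided by host-mapped reads, multiplied by one million.

For this measure and for host genes, we will report three contrasts with confidence intervals, accounting for donor. Unheated versus unfed will be primary because it best approximates a bite. Unheated versus heated will quantify the effect of heating. Heated versus unfed will characterize the facility diet.

RT-qPCR will provide verification as 2^−ΔCt, with ΔCt defined as Wolbachia groEL Ct minus the Ct of a validated host reference. DNA qPCR will distinguish more bacteria from more transcription.

Every conclusion will name the meal tested. We will not attribute differences specifically to complement, since heating changes other serum components as well.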